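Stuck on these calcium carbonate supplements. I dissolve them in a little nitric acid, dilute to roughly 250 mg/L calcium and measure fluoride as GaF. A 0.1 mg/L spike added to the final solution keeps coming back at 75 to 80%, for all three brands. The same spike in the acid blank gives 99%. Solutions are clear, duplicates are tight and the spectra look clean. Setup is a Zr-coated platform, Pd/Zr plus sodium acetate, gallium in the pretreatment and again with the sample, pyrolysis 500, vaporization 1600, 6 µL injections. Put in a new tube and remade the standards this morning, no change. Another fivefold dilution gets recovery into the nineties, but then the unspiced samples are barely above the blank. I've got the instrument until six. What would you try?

I'd first lower the vaporization from 1600 to about 1300 °C. This looks like calcium competing with gallium for fluoride, since all three brands behave alike, the acid blank recovers fully and dilution relieves it. With your modifiers, GaF already forms efficiently at 1200 to 1300 °C. The extra heat probably atomizes calcium, which then ties up fluorine as CaF.

The best setting can vary with furnace and calcium load, so run one brand and the acid blank, spiked and unspiked, at 1200, 1300 and 1400 °C. Keep your present dilution and the hot cleanout. The peak will be later and broader, so check that the integration window includes any tail. Judge each change on the spiked minus unspiked area against an aqueous standard under the same conditions. If you get 90 to 110% recovery with good signal, recalibrate there and rerun all three brands. Check with a separate spike added before dissolution, which also tests for preparation losses. Dissolve cold in plastic with minimal acid.

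If recovery stays low, use standard additions today. Start with one brand, unspiked and with about 0.05, 0.10 and 0.15 mg/L added, keeping calcium and acid constant. Scale those so the top addition is two to three times the native level and still in the linear range. Subtract the procedural blank, because additions won't correct contamination. If the line is straight, do the other two. If their slopes agree within about 5%, you can use that common slope for the remaining samples.

With those data secured, try to reduce any remaining suppression. First double the gallium injected with the sample, running a matching blank because gallium can bring its own fluoride. Better recovery supports competition. Next try just a twofold dilution with the extra gallium, which may leave enough signal. A larger injection of diluted sample mostly puts the calcium back.

If routine batches still need correction, standards matched at 250 mg/L calcium using high purity calcium carbonate will be quicker, once you've checked its fluoride content. If the additions curve or the native signal is too weak, fall back on a fluoride electrode with TISAB and standard additions, using a more concentrated preparation. Keep the last half hour before six for a repeat blank and QC.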